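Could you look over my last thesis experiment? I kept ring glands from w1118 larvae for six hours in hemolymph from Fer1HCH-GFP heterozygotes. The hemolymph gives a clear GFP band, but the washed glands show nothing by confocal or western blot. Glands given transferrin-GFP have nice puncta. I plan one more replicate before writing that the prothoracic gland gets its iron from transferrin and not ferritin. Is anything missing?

That sentence would mistake missing GFP for missing iron. Transferrin brings about one tag per iron atom, while your mixed ferritin cages probably bring about one per thousand. The tag could also interfere with receptor binding. Neither explanation is established, and another replicate would exclude neither.

Spend the time on a rescue experiment. Above all, replace w1118 recipients with gland-specific AGBE knockdowns, which lack usable iron but move vesicles normally. Culture their brain-ring gland complexes for 24–48 hours in Schneider's medium with hemolymph from untagged donors fed either iron or a chelator. Delivery lowers both red fluorescence under UV and Alas mRNA relative to plain medium. Fat body co-culture should rescue, while trafficking-impaired Evi5-deficient recipients should resist.

Add one arm with ferric ammonium citrate and another with transferrin-1 knockdown hemolymph, from donors whose fat bodies fail to rescue. If only iron-fed hemolymph works, even without transferrin, and free iron does not, write that ferritin is a likely source. Other carriers remain possible, so follow up by injecting purified loaded and empty ferritin.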